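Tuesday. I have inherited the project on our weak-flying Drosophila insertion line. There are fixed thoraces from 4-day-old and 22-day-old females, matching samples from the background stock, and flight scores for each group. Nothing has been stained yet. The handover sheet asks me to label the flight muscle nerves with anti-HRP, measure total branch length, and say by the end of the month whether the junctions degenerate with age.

What would length tell me? HRP shows membrane, including branches whose synapses have decayed. Aging poor fliers often have equally long or longer arbors, so I could wrongly call this line healthy.

I need to see what the boutons still contain. I'll add Synapsin and dPak antibodies, mark boutons from HRP alone, and score the percentage positive for each, with cutoffs set on young controls. If those percentages drop more with age than in the background stock, I have evidence of failing maintenance, whichever way length goes.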